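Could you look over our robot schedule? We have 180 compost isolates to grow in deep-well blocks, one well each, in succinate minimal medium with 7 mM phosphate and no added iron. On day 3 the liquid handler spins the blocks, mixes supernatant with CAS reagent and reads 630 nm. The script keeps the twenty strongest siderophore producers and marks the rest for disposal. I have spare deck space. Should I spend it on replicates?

Spend it first on carbon sources. A strong producer can make almost nothing on succinate, and replicates would faithfully repeat that low reading. Other strains go negative on glucose, so swapping substrates would only change which ones you lose.

Stamp saline-washed precultures into separate succinate and 20 mM glucose blocks, adding a 5 mM benzoate set if it fits. Schedule sampling on days 3, 5 and 9, since production can start late or fade.

Before the main run, grow several isolates at both 7 and 70 mM phosphate, logging biomass and final pH. Low phosphate can cost over half the yield, though this varies by strain. If 70 mM yields more, use it and have the robot dilute supernatants and medium blanks fivefold in water, or further to reach the linear range. Confirm that diluted medium reads like water with CAS. Return to low phosphate if weak producers become undetectable.

Have the script calculate (blank − sample)/blank, convert it using desferrioxamine B standards in equally diluted medium, and multiply by the dilution. Sort on each isolate's highest titer, keeping near ties. Check apparent failures on CAS agar before disposal.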